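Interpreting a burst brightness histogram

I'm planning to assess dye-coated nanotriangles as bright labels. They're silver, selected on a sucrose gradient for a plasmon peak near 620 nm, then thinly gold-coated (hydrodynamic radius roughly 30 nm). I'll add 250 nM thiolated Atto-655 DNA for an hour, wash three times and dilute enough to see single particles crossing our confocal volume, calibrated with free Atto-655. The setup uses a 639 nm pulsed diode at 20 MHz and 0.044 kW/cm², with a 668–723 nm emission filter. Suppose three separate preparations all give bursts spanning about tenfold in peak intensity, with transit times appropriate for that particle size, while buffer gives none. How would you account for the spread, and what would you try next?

A triangle first spends an hour collecting thiolated DNA, then is repeatedly pelleted and resuspended. It could aggregate along the way, but appropriate transit times argue against clusters large enough to explain a tenfold range. It probably arrives as a single particle, with some dyes quenched against the metal and others enhanced near the tips.

It then crosses the focus in a few milliseconds. Could the metal itself produce the burst? At 44 W/cm², it absorbs roughly 10¹⁰ photons per second, but a luminescence yield around 10⁻⁶ makes it only about as bright as one free dye. It probably carries tens to hundreds of dyes, so quenching would have to be nearly complete for the metal to dominate. Scattered light lies 29 nm below the passband, where a good filter blocks it about a millionfold.

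Its path matters much more. Passing one beam waist off centre gives about a seventh of the central signal, so even identical particles produce widely varying peaks.

The bursts are most likely dye fluorescence from single triangles, with the spread arising largely from trajectories and partly from differences in loading and enhancement. The next step is to measure uniform fluorescent beads of similar size with the same burst threshold. Any excess width for the triangles reflects real brightness variation, which imaging immobilised particles can quantify.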